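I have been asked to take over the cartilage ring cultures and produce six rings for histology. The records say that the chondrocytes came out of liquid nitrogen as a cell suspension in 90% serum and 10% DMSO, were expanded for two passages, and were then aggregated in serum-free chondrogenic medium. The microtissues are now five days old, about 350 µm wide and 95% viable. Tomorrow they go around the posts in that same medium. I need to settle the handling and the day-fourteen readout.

The freezer entry makes me think about the joints. When intact cartilage microtissues are thawed directly into serum-free medium, their outer cells can die, probably from the abrupt loss of surrounding protein. The dead cells seem to stay caught in matrix, leaving seams low in glycosaminoglycan after fusion. A good viability figure would not rule that out. For such material I would clear the DMSO in 90% serum and then descend through 50% and 10%.

Here, though, the cells were frozen as a suspension, two passages before any microtissue existed. Cells killed by that thaw would have been lost during medium changes and passaging. The surfaces I am about to join formed afterwards and have never been frozen. They also meet no change in protein tomorrow, so serum washes would have nothing to protect against.

I will collect the microtissues, rinse them in their usual warm medium and load them around the posts. They will fuse at 2% oxygen, and on day fourteen I will section the rings, inspect the interfaces and measure the Alcian blue-positive area.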